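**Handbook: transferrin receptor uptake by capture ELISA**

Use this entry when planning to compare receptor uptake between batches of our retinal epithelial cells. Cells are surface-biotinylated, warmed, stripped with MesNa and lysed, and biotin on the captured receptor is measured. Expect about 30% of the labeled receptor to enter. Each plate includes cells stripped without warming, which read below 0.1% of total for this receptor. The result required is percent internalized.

1. Check the unwarmed wells as usual, because stripping efficiency varies between labs. Biotin left on the surface counts as uptake, which misleads when little protein enters.
2. Compare them with the warmed wells. Our value is for this very receptor, and below 0.1% against 30% it contributes well under 1% of the signal.
3. Leave the protocol unchanged, since blocking so little surface biotin with free streptavidin would not affect the answer.
4. Subtract the blank, divide by the unstripped total, and report the percentage as internalized receptor.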